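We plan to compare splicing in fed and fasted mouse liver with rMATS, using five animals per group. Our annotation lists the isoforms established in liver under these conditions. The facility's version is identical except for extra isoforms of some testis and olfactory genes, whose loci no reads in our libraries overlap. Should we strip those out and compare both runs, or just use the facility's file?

Best answer: A reference listing things that the sample lacks can make a program test candidates that aren't there. With rMATS, unexpressed isoforms can lengthen the significant list with both real events and nonexistent structures. Some of the latter survive a strict P cutoff, which is why both paths ordinarily need verifying when the annotation is too broad.

The likely explanation is that an absent isoform borrows changing reads from an expressed one sharing its exons or junctions. Whatever the exact mechanism, though, a significant event needs counts, and your additions all sit where there are none. They cannot yield a significant difference between fed and fasted animals.

Use the facility's file. Run rMATS once, apply your normal coverage and significance thresholds, and interpret the list as usual, without pruning or a second run.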